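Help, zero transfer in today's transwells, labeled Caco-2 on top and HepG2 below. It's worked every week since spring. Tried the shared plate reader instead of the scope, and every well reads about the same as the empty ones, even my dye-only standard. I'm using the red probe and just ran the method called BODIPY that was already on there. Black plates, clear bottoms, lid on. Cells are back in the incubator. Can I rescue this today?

Yes, very likely. The saved BODIPY method is probably set for the green dye, around 485 nm excitation and 520 nm emission, which would miss your red probe. Since even the dye-only standard reads blank, this is a detection problem and tells you nothing yet about transfer.

Leave the cells in the incubator and work through these with just the standard and a blank:

- Copy the method and check the wavelengths. For BODIPY 558/568 C12, try 545 nm excitation and 590 nm emission with bandwidths of 20 nm or less, or a TRITC or rhodamine filter pair. If yours is a different red probe, use its listed spectrum.
- Check the read position. Use bottom reading for adherent HepG2 cells, and confirm the plate type and selected wells. If it only reads from the top, remove the lid for the standard and optimize the focal height.
- Set the gain on the standard so it reads well above the blank without saturating. You may need more gain for the cells, but keep it identical across the wells you compare.

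If the standard stays flat, look at it on your usual scope. A bright standard means the reader is still the problem. A dark one means you should make a fresh dilution and check whether the Caco-2 donors are labeled.

Once the standard reads properly, move the inserts to a spare plate of warm medium, rinse the HepG2 cells, and read them in warm HBSS or phenol red-free medium alongside unlabeled cells. Labeled inserts left in place can swamp the signal. Use a well scan if available, since cells are rarely evenly spread.

If the reader is still uncooperative after 20 minutes, or the standard works but the cells look flat, image them on the scope with your usual settings. It is often more sensitive to dim droplets and keeps today comparable with your earlier runs. Note the extra incubation time, and if the scope is booked, fix in 4% methanol-free formaldehyde for 15 minutes, hold in PBS at 4 °C in the dark, and image tomorrow without detergent.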